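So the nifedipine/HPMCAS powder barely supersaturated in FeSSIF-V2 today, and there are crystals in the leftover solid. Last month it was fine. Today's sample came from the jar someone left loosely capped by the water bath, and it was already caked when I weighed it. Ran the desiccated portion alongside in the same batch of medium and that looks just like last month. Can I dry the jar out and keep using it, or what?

No, set that jar aside and use the desiccated portion. Warmth and moisture have almost certainly let the nifedipine crystallize, and your side-by-side control clears the medium and method. Drying removes the water but leaves the crystals, which will seed precipitation in every later test.

- If you want confirmation, examine the dry caked powder by polarized microscopy or powder diffraction against the good portion. Crystals in the dissolution residue alone could have formed during the test. Even if the powder looks amorphous, I wouldn't use it, because moisture can also separate drug from polymer.
- If material is scarce, you can dissolve it completely in your original solvent and spray dry or otherwise reprocess it. Check assay and impurities by HPLC first, since nifedipine degrades readily in light, then repeat diffraction and dissolution on the new batch. Starting fresh is usually less work and is safer for reportable data.
- Split the good powder into small, tightly capped amber vials over desiccant, well away from the bath. If you refrigerate them, let each reach room temperature before opening so that water doesn't condense on the powder.

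Record today's result as a storage excursion, and recheck any other experiments that used the jar after it was left loose. It is also a useful warning that this formulation will need moisture-protective packaging.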